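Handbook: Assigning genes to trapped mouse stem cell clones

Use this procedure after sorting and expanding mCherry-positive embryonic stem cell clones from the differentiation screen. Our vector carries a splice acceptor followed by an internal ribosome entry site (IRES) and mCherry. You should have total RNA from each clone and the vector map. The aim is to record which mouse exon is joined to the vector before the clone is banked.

1. Put all three antisense 5' RACE primers within mCherry's first 300 coding bases. A cryptic acceptor can remove sites farther upstream, IRES included, without abolishing fluorescence.
2. Sequence undersized bands too, because downstream splicing shortens genuine products.
3. Follow each sequence backward from mCherry until it leaves the vector, and map only the remainder. The designed boundary may not be the real one.
4. Require a preceding vector AG and a matching mouse splice donor, since these support splicing. Record the position, because how often vectors behave this way is unknown.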